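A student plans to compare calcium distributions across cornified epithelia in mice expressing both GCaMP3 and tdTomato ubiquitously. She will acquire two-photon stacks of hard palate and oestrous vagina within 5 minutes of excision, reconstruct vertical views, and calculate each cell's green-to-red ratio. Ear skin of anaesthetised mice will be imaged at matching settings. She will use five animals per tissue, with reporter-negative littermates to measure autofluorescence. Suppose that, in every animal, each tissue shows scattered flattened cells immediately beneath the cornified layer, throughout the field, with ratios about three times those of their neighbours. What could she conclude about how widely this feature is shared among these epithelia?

If her conclusion turned out wrong despite clean controls, I would look first at excision, since the palate and vagina are cut out while the ear is not, and reporter-negative mice cannot reveal a real calcium rise caused by injury. To mislead her, though, injury would have to create this particular pattern within five minutes. Cutting should produce bright cells concentrated near edges or crushed areas, or waves passing through adjoining cells and several layers. Loss of blood supply should act broadly, and these superficial cells already live far from vessels and rely substantially on glycolysis. Neither readily explains isolated cells in one layer, throughout the field, in every animal. The same pattern also appears in the uncut, perfused ear, so an artefact would have to mimic it in two different tissues. I find that unlikely.

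Next I wonder whether the ratio could mislead. Green and red light scatter differently, and the overlying cornified layers differ in thickness, but each bright cell is compared with neighbours at the same depth, so that largely cancels. The tdTomato signal accounts for much of the variation in cell thickness and expression. Acidification during cornification would tend to dim GCaMP3 more than tdTomato, lowering the ratio. A false threefold rise would require selective loss of about two-thirds of the red signal, which is unlikely and would be obvious in the separate channels.

She could reasonably conclude that scattered cells with elevated calcium just beneath the cornified layer are a feature shared by mouse ear epidermis, hard palate and oestrous vagina, extending beyond skin to both cornified mucosae sampled. That is consistent with a common calcium rise late in cornification. It doesn't establish that the rise causes cornification or occurs in every cornified epithelium, and a threefold ratio need not mean threefold calcium, because the indicator responds nonlinearly.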